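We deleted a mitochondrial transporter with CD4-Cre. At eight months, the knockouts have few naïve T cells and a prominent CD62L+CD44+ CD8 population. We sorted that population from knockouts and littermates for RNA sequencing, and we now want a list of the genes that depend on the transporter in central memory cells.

First derive what was sequenced. Suppose a fraction e of thymocytes escapes deletion. If each escapee leaves W descendants in this subset and each mutant leaves M, the undeleted share is eW/[eW + (1 − e)M]. When mutants dwindle, lymphopenia makes escapees multiply and become CD44-high, so this share can approach one even with e below 1%.

Before comparing expression, PCR-genotype sorted naïve and CD44-high cells of both lineages, young and aged, for floxed and deleted alleles. If undeleted cells dominate, mutants failed to persist or compete, and your list would describe their replacements.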